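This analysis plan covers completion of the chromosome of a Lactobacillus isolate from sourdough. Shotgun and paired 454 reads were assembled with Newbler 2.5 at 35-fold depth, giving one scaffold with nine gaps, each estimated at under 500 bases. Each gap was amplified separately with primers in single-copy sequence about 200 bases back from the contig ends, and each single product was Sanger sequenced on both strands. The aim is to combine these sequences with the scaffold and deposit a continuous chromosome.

The gaps will be closed by ordinary end-to-end overlap merging. Mismatching tips need special allowance when the bridge is a collapsed repeat contig, because such a contig pools reads from several loci and can end in the flank of only one. Here every bridge is a separate amplicon from one uniquely primed locus, so it should agree with both flanks throughout the overlaps.

We will remove primer sequence and low-quality base calls, then build a consensus from the two reads of each product. That consensus will be aligned to its neighbouring contigs. A join will be accepted when the orientation is correct and both overlaps agree along their full length. Shared bases will be counted once. Isolated homopolymer differences will be settled from the Sanger traces, while any extended disagreement will prompt a check of the product and the contig before merging.

Each completed interval will be compared with the amplicon size and the paired-read estimate. Finally, we will remap the pairs to confirm their spacing and orientation before deposition.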